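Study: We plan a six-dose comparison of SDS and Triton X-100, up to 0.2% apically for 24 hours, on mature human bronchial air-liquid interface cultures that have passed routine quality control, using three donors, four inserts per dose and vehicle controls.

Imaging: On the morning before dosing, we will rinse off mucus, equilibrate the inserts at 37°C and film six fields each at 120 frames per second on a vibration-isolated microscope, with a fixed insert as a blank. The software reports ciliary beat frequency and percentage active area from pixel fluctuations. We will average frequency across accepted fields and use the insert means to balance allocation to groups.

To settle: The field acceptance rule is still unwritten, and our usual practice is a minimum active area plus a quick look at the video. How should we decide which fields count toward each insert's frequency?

The software will assign a frequency to anything that flickers regularly, so our rule needs to separate beating cilia from other motion. Mucus is the obvious candidate, because it can slow the cilia beneath it and carry debris across bare patches. We are rinsing it off before filming, and any leftover strands or loosened cells drifting through a field should be apparent in the quick look at the video. The rinse itself can briefly disturb beating, but every insert gets the same handling and then equilibrates at 37°C.

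Vibration and lamp flicker could produce a convincing signal over a large area, which an area threshold alone would accept. However, the microscope is isolated, and the fixed insert would reveal either problem. At 120 frames per second, we are also sampling comfortably above what we need for cilia beating at roughly 5 to 20 Hz.

The more serious objection to a minimum active area is that it selects survivors. SDS and Triton can stop cilia or strip ciliated cells, so discarding quiet fields could make a badly damaged insert look normal. But these videos are taken before either detergent touches the cultures. In mature inserts that have passed quality control, a quiet field most likely reflects ordinary patchiness in ciliation. It offers little reliable information about frequency, and counting it as zero would confuse how many cilia there are with how fast they beat.

We are also asking fairly little of these means, which serve to balance allocation. Losing an occasional field out of six makes an insert's estimate slightly noisier, but it cannot favour a treatment group when the groups have not yet been assigned.

We can be quite confident that our usual practice suits this purpose. We should write down our customary minimum active area, count the fields that meet it and show real ciliary beating on the video, and go ahead.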